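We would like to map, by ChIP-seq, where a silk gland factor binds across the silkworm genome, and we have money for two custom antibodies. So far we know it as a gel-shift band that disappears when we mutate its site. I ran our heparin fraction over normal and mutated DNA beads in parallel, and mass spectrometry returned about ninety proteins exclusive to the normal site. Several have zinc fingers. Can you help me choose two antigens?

Hold the antibody order. Your ninety may be mainly background, and requiring absence from mutant beads may have eliminated the factor itself. Split more fraction between the two bead types, then move each supernatant onto fresh beads of the opposite type. This preclears both samples and depletes the control of factor. Proceed if gel shifts show that the first mutant beads leave the activity and the first wild-type beads remove it. Compare second-round eluates, rank by spectra and distinct peptides, and choose antigens from candidates that, alone or together, recreate your shift.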